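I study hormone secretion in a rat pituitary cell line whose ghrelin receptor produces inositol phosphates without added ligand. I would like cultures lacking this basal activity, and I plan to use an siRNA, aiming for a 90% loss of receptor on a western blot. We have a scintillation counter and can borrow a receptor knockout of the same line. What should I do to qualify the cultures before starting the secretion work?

Borrow the knockout and qualify the cultures by their signaling. Losing a band need not mean losing activity. The viral receptor US28 keeps roughly half its raw inositol phosphate signal in inducible HEK cells after over 90% of its protein is removed. This is not established for the ghrelin receptor or for siRNA, so test your own case.

Prepare control-siRNA cells, receptor-siRNA cells and knockout cells with matched transfection. Label them with tritiated myo-inositol, let inositol phosphates accumulate for three hours in 20 mM lithium chloride, and divide those counts by total incorporated label. Run a blot alongside at several exposures.

First confirm that the control cells signal above the knockout. Then calculate remaining activity as (knockdown − knockout) / (control − knockout). The knockout supplies the background, since the knockdown cannot be presumed silent.

If the knockdown matches the knockout, it is sufficient for removing basal inositol phosphate signaling. If it stays well above, treat it as active and do the secretion work with the knockout.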